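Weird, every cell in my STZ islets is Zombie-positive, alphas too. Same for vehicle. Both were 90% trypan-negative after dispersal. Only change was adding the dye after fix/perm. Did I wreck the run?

You've lost the viability readout, but probably not the whole run. Zombie labels protein amines and relies on an intact membrane to keep it out, so after fix/perm every cell stains brightly. Your trypan counts suggest the cells were fine going in.

For these samples:

- Drop the Zombie gate and use scatter and singlet gates, plus DAPI if you have a free channel, to remove debris and doublets.
- Check for spillover from the bright Zombie signal into your hormone channels. If they still separate cleanly, alpha and beta percentages are usable, though they include roughly 10% dead cells.
- Don't infer STZ killing from the dye. Washing or restaining won't help because the label is covalent.

For the next run:

- Wash dispersed cells in protein-free PBS, since serum and BSA consume the dye.
- Stain at about 1:500 to 1:1,000 for 15 to 20 minutes at room temperature in the dark.
- Wash with BSA-containing buffer, then fix, permeabilise and add antibodies.
- Include a mix of live and heat-killed cells (65°C for 5 minutes) to set the gate.

If you have spare unfixed islets, you can repeat just the viability stain today. Spin down their culture medium too, because cells killed by STZ are shed and easily missed.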